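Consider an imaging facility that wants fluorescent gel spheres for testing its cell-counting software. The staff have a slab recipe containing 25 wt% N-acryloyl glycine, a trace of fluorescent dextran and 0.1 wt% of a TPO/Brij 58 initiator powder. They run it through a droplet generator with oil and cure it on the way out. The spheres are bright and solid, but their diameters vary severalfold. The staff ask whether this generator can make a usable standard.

A quick verdict would condemn the generator while overlooking the recipe. That powder is mostly surfactant. It goes unnoticed in a slab, but at a nozzle it lowers interfacial tension and can change regular dripping into uneven jetting. So find the least powder that gels, beginning a hundredfold lower, at 0.001 wt%. Hold the monomer at 25 wt% and supply roughly 20 minutes of UV to finish the reaction. The dye may compete for light, so check conversion as well as diameters, and extend the exposure first if curing falls short.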